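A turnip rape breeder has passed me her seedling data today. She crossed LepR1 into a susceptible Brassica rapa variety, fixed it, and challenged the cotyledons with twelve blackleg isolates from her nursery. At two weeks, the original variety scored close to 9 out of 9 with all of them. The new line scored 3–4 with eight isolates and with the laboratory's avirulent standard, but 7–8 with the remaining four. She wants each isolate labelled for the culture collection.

Most people would draw a line at 6 and label those four virulent. That assumes LepR1 works at full strength in this variety, which nobody has established. In canola, background can blunt the gene enough for avirulent isolates to score 7 or 8. It does so unevenly, so neither the standard nor the eight low scorers clear this line. What I chiefly need is to see the four against the same gene in a host known to express it well.

First, I'll get a homozygous Topas line with LepR1 alone, plus Topas itself, and confirm the identity of both seed lots. I'll sow her two lines beside them.

Second, each isolate goes onto both parents. Unless they score above about 8 by day 14, I'll repeat the test, since sluggish infection could mimic resistance.

Third, I'll challenge both LepR1 lines with several known avirulent isolates and one virulent isolate. A good differential should give around 2–5 for the former and over 8 for the latter. Those controls will fix my cutoffs.

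Fourth, I'll assess some 32 lesions on eight seedlings for each pairing, on day 10 and again on day 14, keeping the individual values. Lesions that hold and then collapse, or small ones among large ones, would hint at weak resistance. An early reading alone could still mislead me, because a weak line may have passed 6 by then.

Fifth, I'll label an isolate virulent only if validated Topas-LepR1 is nearly as diseased as Topas. If it clearly resists while Topas collapses, the label is avirulent, whatever happened on turnip rape.

The evidence for this effect is limited and comes from canola, so the side-by-side trays will be my check on whether it occurs in her material. For now the four tubes get marked undetermined, and I'll tell her these scores give no grounds for abandoning the gene.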